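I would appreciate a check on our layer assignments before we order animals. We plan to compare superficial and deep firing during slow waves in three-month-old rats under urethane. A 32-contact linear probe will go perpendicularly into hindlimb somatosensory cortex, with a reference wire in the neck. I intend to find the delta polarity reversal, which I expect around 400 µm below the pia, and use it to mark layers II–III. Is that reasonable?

A quick assignment of this kind would get the layers wrong in two-week-old pups. Their delta waves reverse at roughly 750–900 µm, in layers IV–V, so calling that point II–III passes off middle-layer cells as superficial ones. Your rats are three months old, and you are working in the very area and anaesthetic for which the adult landmark holds. Excitatory currents in their upper and middle layers put the reversal in layers II–III, close to 400 µm, just as you expect.

Here is how I would run it. Note which contact is level with the pia, and let the probe settle. Record a stretch of steady slow-wave activity against the neck wire, filter it for delta, and find the neighbouring contacts between which the large waves switch sign. The switch is abrupt in adults, so it should be easy to pick out. Mark that position as lying within layers II–III, and place the other contacts relative to it using the probe spacing.

You have no need of a separate age calibration. Order the animals and use the landmark as you proposed.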